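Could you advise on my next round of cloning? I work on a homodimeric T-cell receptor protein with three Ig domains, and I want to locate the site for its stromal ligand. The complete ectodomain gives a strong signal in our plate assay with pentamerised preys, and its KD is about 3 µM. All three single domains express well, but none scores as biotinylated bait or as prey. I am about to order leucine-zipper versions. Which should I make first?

Hold the order and run all three existing domains by surface plasmon resonance (SPR). A domain cut from a homodimer can fail in both plate orientations yet bind with nearly intact affinity on a chip.

Capture about 150 response units of tag-only reference on streptavidin, with molar equivalents of each domain and the complete ectodomain. Inject freshly gel-filtered monomeric ligand from 0.3 to 30 µM and fit the reference-subtracted plateaus. Specific, saturable binding with a KD near 3 µM locates the main site. Recovery isn't guaranteed, so if all three remain negative, check folding and oligomeric state, then try adjacent pairs and zippers.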